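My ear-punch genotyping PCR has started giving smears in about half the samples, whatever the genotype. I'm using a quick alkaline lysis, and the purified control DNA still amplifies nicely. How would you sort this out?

My best bet is that too much crude lysate is going into the reaction. Punches vary in size, and the larger ones bring excess DNA and debris, which would explain why only some samples smear. The clean control suggests that your primers, mix and programme are basically sound.

Take four smeary lysates and two good ones, spin them down, and run the supernatants neat, at 1:5 and at 1:20, using 1 µl in a 20 to 25 µl reaction. Include purified DNA, a water control, and purified DNA spiked with 1 µl of a bad lysate. If dilution gives sharp bands, just make that dilution routine. If the spiked control fails, the lysate is interfering with the PCR. If it works but the sample fails at every dilution, suspect poor extraction or degraded DNA.

The next suspect is the lysis itself, particularly if the trouble began with an old or new bottle of buffer. Make fresh 25 mM NaOH with 0.2 mM EDTA, submerge one 2 mm punch in 75 µl, and heat at 95°C for 30 minutes. Cool it, add 75 µl of 40 mM Tris-HCl at about pH 5, and mix well. The tissue will still look intact, which is normal. Check that the lids seal, because evaporation or uneven neutralisation can spoil individual samples. A drop on pH paper should read about 8. Freeze punches if you can't lyse them that day, and keep lysates at 4°C for short periods or at −20°C for longer.

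If smears persist, use a hot-start polymerase, keep to 30 to 32 cycles, and raise the annealing temperature by 2 to 3°C. A smear in the water control points to carryover of old PCR product, so replace your working reagents and set up away from the gel area.

For stubborn samples, or amplicons much over 1 kb, switch to proteinase K digestion followed by isopropanol precipitation or a column, since hot alkali fragments DNA.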